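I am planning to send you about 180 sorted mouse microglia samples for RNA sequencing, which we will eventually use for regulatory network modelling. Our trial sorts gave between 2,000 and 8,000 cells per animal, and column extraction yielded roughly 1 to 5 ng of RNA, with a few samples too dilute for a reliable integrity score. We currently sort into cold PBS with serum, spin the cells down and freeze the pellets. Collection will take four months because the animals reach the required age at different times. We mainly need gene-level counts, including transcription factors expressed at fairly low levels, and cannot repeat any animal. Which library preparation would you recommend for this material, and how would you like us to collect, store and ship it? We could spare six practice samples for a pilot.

I recommend SMART-Seq mRNA LP, using a uniform 1 ng input and about 30 million read pairs per sample to capture weakly expressed transcription factors.

Please skip pelleting, which loses cells. Sort directly into 350 µl RLT Plus with 1% beta-mercaptoethanol in low-bind tubes, keeping the sorted volume under 35 µl. Vortex, freeze on dry ice and store at −80°C.

Ship overnight on dry ice early in the week, in two consignments, listing cell counts, groups and sort dates. Extraction (RNeasy Plus Micro) and library preparation should follow in batches balanced across groups and dates. Missing integrity scores alone needn't exclude samples.

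Send the pilot first, splitting all six samples between direct lysis and pellets, including some at 2,000 cells, to compare yield and detection of your transcription factors.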